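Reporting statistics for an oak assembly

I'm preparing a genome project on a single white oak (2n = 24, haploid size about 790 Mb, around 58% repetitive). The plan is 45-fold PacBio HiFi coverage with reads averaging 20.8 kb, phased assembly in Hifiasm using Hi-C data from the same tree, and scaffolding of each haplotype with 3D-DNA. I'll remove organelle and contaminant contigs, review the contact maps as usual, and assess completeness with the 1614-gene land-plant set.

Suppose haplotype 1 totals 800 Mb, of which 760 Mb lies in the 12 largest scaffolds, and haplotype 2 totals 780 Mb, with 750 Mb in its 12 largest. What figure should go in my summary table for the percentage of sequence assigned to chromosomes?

The figure you are calculating responds only to scaffold length, so it is worth asking whether the 12 largest scaffolds really are the 12 chromosomes. Any assembly has 12 largest scaffolds, and 3D-DNA can fuse chromosomes or attach repetitive contigs on weak evidence, which would raise the percentage. If chromosome-scale scaffolding had failed, however, you would see a gradual tail of scaffold sizes, or separate contact blocks within a single scaffold. Yours average about 63 Mb, close to the 66 Mb expected from 790 Mb over 12 chromosomes, and leave only 40 and 30 Mb unplaced. Shifting the figure by one percentage point takes about 8 Mb of wrongly included sequence, and errors of that size should show in your planned contact map review.

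The other thing that could pad the totals is retention of both alleles in one haplotype, since oaks are highly heterozygous. Substantial misphasing would tend to give one oversized and one undersized assembly, with excess duplicated or missing genes in the 1614-gene set. Your totals both lie within about 1.3% of the expected size, and heterozygosity actually helps phasing with roughly 22-fold HiFi coverage per haplotype and Hi-C from the same tree. Nothing here suggests meaningful inflation.

Report 95.0% for haplotype 1 (760/800 Mb) and 96.2% for haplotype 2 (750/780 Mb), in separate columns. If the table needs a single figure, use 95.6% (1,510/1,580 Mb) and label it as both haplotypes combined. A suitable row heading is "Assembled sequence assigned to 12 chromosomes", with the denominator being each assembly's length after organelle and contaminant removal.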